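How far can a calibration travel? In baked foods, an antibody test may find most of the egg allergen when there is plenty, but under half when there is little. Nobody knows why. Correcting a trace reading with the generous recovery figure can clear a product that should be held.

Likewise, a dose of the oxidant diamide that only postpones bacterial growth in liquid can prevent every colony on agar, probably because scattered cells cannot jointly exhaust it. The mechanisms need not be related. In each case, a property of one setting is mistaken for a constant.

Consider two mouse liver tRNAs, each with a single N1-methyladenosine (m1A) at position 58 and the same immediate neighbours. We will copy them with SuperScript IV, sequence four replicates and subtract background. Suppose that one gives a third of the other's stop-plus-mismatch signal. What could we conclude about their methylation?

Reading that ratio as an amount lends one target's detection rate to another, and a borrowed rate that is too high yields an amount that is too low. The stronger tRNA serves as the allergen-rich reference or the liquid culture, and the weaker as the untested setting. If the enzyme more often copies its m1A without a trace, we would invent a methylation deficit.

We therefore cannot rank them. In yeast rRNA copied with SuperScript III, similar flanks do not ensure equal detection, possibly because of structure. That evidence is narrow, so for these tRNAs and this enzyme it is a suspicion to test, and short matching oligonucleotides cannot settle it. Purify each tRNA from the sequenced preparation and run nucleoside LC-MS with an isotope-labelled standard. Multiply m1A/A by its adenosine count, and compare those occupancies.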